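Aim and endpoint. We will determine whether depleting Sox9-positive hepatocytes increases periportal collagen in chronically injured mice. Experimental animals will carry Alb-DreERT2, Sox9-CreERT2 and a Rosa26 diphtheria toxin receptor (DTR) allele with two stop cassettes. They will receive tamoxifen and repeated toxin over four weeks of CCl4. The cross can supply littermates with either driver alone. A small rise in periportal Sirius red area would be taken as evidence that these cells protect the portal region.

Primary contrast. Alb-DreERT2; DTR mice develop very mild zone 1 and 2 fibrosis on such a schedule without a subset driver. Against Dre-negative controls, this could mimic our predicted result.

We will first check our own background, comparing these carriers on toxin or vehicle with toxin-treated Dre-negative littermates through the full course. All Sirius red scoring will be blind and zonal.

Carriers given both tamoxifen and toxin will be the primary comparator, as we anticipate that this will offset the shared scarring. We will attribute to depletion only the periportal collagen in excess of theirs.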